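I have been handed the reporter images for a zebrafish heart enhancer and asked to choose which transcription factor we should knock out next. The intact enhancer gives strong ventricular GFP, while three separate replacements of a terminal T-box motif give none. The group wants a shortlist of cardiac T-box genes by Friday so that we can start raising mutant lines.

My shortlist assumes this enhancer needs a T-box activator, yet all three replacements might just create local damage that disables the rest. I don't know how common that is, so before committing fish I'll compare them with a truncation removing the motif and its surroundings. If GFP drops too, I'll proceed. If it persists, I'll invert about 60 bp there, with and without a replacement. Expression from both would favor disruption. Before abandoning T-box candidates, especially without rescue, I'll mutate neighboring sites alone and with the replacement. Brighter or restored GFP would suggest that truncation removed a repressor along with a real activator.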